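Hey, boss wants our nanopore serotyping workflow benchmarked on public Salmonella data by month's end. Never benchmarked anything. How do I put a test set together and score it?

Use public isolates that have both nanopore reads and an independently determined serovar, run your workflow blind, and count how often it agrees. About 100 isolates is manageable by month's end.

1. Search SRA or ENA for Salmonella enterica whole genome runs on Oxford Nanopore, and keep those with Illumina reads under the same BioSample. Papers on nanopore serotyping are a useful shortcut, since their supplements often list accessions alongside agglutination results.

2. Choose three to five isolates for each of your 15 to 20 commonest serovars, drawn from different projects. Add some rare serovars, tricky pairs such as Typhimurium and its monophasic variant, and a few E. coli or Citrobacter as negatives. Match your flow cell chemistry where possible.

3. Fix the expected answers first. Conventional serotyping is the best reference. Failing that, use agreement between your own SeqSero2 and SISTR runs on the Illumina data. Submitters' labels can be wrong, and even NCBI's stored SeqSero2 calls can differ from a local run, so scoring against either can make your workflow look worse than it is. Standardize names so that synonyms don't count as errors.

4. Agree on a pass mark with your boss, say 95% correct, and freeze software versions and settings. Download FASTQs from ENA and try five isolates before launching the rest.

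5. Score each result as correct, wrong, ambiguous or no call, keeping failures in the denominator. Report overall agreement with a confidence interval (95 of 100 gives roughly 89 to 98%), counts per serovar and run time.

6. Subsample about 20 isolates to 50x, 30x, 20x and 10x with Rasusa to find your minimum coverage.

7. Investigate every mismatch. Different MLST types from the two platforms suggest a sample mix-up, especially if several loci differ. If one serovar conflict recurs, compare those isolates with confirmed references using genome clustering and a tree of the disputed antigen locus (fliC, fljB or rfb). SISTR's cgMLST label is a poor tie-breaker, since it names the nearest reference even when antigens differ. If you then tune the workflow, retest on fresh isolates.

If paired data run short, add nanopore-only isolates with published serology. Report R9.4.1 and R10.4.1 results separately, since older, noisier reads may understate how well your current setup performs.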